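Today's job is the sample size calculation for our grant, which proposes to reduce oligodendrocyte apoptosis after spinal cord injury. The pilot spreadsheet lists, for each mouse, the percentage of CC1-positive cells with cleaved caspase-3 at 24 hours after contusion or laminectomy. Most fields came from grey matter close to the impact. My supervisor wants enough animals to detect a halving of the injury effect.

I cannot use this effect size until I know which cells produced it. A day after contusion, CC1 can label grey matter neurons too, even with perfect laminectomy controls. I could be powering an oligodendrocyte experiment on neuronal death.

There is too little evidence to borrow a correction factor. I will request sections co-stained for cleaved caspase-3, CC1, SOX10 and NeuN, measure the neuronal share, and recalculate the mean and between-mouse variance from cells with both CC1 and nuclear SOX10. Failing that, I will use white matter fields, where CC1 holds up, and narrow the aim accordingly.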